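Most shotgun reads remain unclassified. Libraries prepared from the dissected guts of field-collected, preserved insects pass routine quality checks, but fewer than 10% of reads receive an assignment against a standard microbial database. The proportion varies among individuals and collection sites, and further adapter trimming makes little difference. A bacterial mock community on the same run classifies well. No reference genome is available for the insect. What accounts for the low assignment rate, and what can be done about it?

Most unassigned reads are probably insect DNA, with variation reflecting dissection and microbial load. Diet and microbes missing from the database come next. The mock argues against a technical failure.

Assemble a few samples, plot contig GC against coverage, and assign taxonomy with DIAMOND against a broad protein database.

- If insect contigs dominate, sequence legs or flight muscle for a draft host reference, screen it for symbionts, and filter against it. A relative's genome helps partially.
- If plant, fungal or prey contigs dominate, add those groups to your database.
- If unfamiliar bacteria dominate, bin genomes, classify them with GTDB-Tk and remap your reads.

If too few microbial reads remain, sequence deeper or use 16S. Next time, isolate gut contents where possible. Differential host lysis is also worth trying on specimens in ethanol, which can leave bacteria intact enough to protect their DNA. Success in insect guts is uncertain, so first compare bacterial read share and composition in split homogenates with and without depletion, alongside kit blanks.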